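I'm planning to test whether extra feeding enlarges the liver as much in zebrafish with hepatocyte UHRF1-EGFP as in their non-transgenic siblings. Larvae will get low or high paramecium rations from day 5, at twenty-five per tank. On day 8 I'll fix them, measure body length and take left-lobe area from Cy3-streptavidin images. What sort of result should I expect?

Best answer: Notice that your probe finds its target through something the cells provide, and one group's cells are compromised. Such cells can become undetectable while staying exactly where they were. Immunologists see this when receptor-binding probes undercount impaired T cells in tumours, probably because their receptors no longer hold the probe well.

Your probe relies on the liver's biotin. UHRF1 livers lose streptavidin staining between days 5 and 7, probably as hepatocyte functions fail, but sibling livers go on staining. Unless feeding changes that, expect little or no transgenic signal on either ration. You could wrongly decide that those livers are minute and unresponsive to food.

Staining everyone alike won't make the areas comparable, so add a day 5 sample, when transgenics show both labels, and trace each lobe by Cy3 and separately by EGFP. If they match, measure both transgenic ration groups by EGFP and both sibling groups by Cy3. Skip peroxide bleaching, check a few day 8 livers anatomically, and state which label each group used.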